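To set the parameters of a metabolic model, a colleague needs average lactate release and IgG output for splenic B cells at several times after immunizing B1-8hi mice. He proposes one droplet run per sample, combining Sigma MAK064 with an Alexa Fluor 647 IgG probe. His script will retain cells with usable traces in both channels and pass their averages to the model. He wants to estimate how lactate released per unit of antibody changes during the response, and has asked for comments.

Each pair of readings comes from two assays sharing one droplet with a live cell, and here they interfere. With the kit present, the IgG dye fades in roughly 10–60% of occupied droplets within an hour, likely by oxidation. Those cells have no measurable IgG rate.

His filter would remove them and bias the lactate average downward. Because the affected share varies with immunization and timing, it could also distort the trend he wants to model. The remaining secretors tend to be richer in very high producers than those in a kit-free run, though the kit could itself change secretion or the detection of weak secretors. Neither average should come from that filtered set.

He should first image the probe with cells and kit, with cells only, and with kit and added lactate only, making sure to cover his most activated samples. Should the mixture without cells fade, he needs to try a different dye or kit and test it on live cells. When fading is limited to cells with kit, he should split every sample into combined and kit-free runs.

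Frames should be about ten minutes apart, with empty droplets monitoring photobleaching. He must follow whole-droplet intensity, I, as dye loss can go unnoticed in a bead-to-droplet ratio. Before any secretion calculation, the script should find loss (%) = 100 × (first I − lowest subsequent I) / first I. His cutoff is the median plus three standard deviations of that loss in occupied, kit-free droplets, which should land near 10%. Droplets above it are flagged and inspected for tracking errors, and the flagged fraction is reported for every condition and time point.

Flagged cells keep their lactate values and have their IgG listed as unmeasurable, since zeros would invent nonsecretors. The model should receive mean lactate from flagged and unflagged cells together, and mean IgG from the matching kit-free run.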